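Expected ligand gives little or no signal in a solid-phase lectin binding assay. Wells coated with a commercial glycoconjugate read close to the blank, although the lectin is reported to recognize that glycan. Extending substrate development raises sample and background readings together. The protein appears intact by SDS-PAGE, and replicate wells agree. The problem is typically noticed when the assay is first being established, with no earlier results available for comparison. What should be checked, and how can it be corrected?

The likeliest cause in a new assay is that binding is too weak to survive washing, although missing calcium, poor coating, unsuitable glycan presentation and inactive lectin all look the same. Agreeing replicates argue against handling errors, and longer development cannot improve a poor ratio of signal to background.

One plate will usually separate these causes. Probe the conjugate with a well-characterized plant lectin or antibody to test coating. Test your lectin on a glycoprotein rich in its ligand, such as asialofetuin for galactose binders or invertase for mannose binders. Also coat the lectin directly and add the detection reagents. If that last control is blank, fix the tag, label or detection first, and check for azide, which inhibits HRP.

If the lectin binds the glycoprotein and the conjugate is present, increase avidity. Titrate the lectin from 0.1 to 50 µg/ml, premix it for 30 minutes with its detection antibody or streptavidin, and use three quick washes. Binding at 4 °C or a more densely substituted conjugate may also help. Compare the linkage, core sugars and spacer with those in the original report, since any of them can determine recognition. The carrier can matter too, and confirmed coating does not prove that your lectin can reach the glycan. Neither albumin nor polyacrylamide is reliably better, so test both forms side by side, each against its glycan-free carrier, before concluding that the glycan is not recognized.

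If the lectin binds nothing, check the buffer. C-type lectins need calcium, so use TBS with 2 to 5 mM calcium chloride throughout, including washes, and avoid phosphate and EDTA. Many legume lectins also need manganese. Replace milk or serum with 1% high-purity BSA, since their glycans compete, and dialyze away any sugar used for elution. If binding is still absent, try hemagglutination or binding to sugar agarose, because SDS-PAGE says nothing about folding. Failure there calls for a fresh, preferably unlabeled, preparation.

If the reference probe also misses the conjugate, coat at 1 to 20 µg/ml overnight on high-binding plates without detergent or carrier protein. Failing that, capture a biotinylated version on streptavidin.

Once signal appears, confirm that the appropriate free sugar inhibits it. If direct binding remains weak, measure the glycan as a soluble inhibitor of binding to the glycoprotein.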